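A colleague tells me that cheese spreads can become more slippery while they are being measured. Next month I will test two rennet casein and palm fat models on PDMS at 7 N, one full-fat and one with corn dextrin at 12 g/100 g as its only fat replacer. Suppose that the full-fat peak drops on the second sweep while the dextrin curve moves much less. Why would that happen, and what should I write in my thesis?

That is the pattern to expect, but its cause is unsettled. Full-fat spreads of this kind have a lower, narrower boundary peak after the first sweep. With dextrin as sole replacer, the narrowing almost stops, and friction changes less as the dose rises. Reduced fat or dry matter does not account for the difference.

One possibility is that sliding merges fat droplets into a lubricating film, and that dextrin hinders this. Damage to the casein gel could also produce the drop. Friction curves cannot choose between these ideas, so you would need evidence such as microscopy of sheared samples before claiming emulsion breakdown. Nor would overlapping dextrin curves prove emulsion stability.

You can test whether the pins are responsible. Clean them after three sweeps and load fresh full-fat spread. If the tall peak does not recur, condition them and retest.

Otherwise, describe each intact spread by its mean first sweep across fresh 1 g aliquots, since pooling would lower the two peaks unequally. Report later sweeps separately, and put coalescence in your discussion as a hypothesis.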